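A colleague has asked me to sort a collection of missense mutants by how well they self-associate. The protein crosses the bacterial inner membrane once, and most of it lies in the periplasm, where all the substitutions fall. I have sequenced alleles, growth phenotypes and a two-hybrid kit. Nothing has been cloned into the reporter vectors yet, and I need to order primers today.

I'll design the primers to leave out the tail and membrane anchor, adding no signal peptide, so that the whole periplasmic region is made in the cytoplasm. Keeping the native topology is tempting, but it can leave every mutant looking healthy, possibly through local concentration or bridging partners.

T18 and T25 will replace the anchor at the N-terminus, and both fusions will carry each mutation. Provided wild type is strong against empty vectors, I'll compare spots after a night at 30°C on X-gal (40 µg/mL) and IPTG (100 µM). I'll check negatives for degradation by immunoblot. Full-length pairs will run alongside, but their blue color won't clear a mutant that fails as a domain.

This tactic has thin support, so I'll verify affected and unaffected examples by cysteine crosslinking of the intact protein in cells. That becomes my main assay if the wild-type domain fails, the helix mediates association, or folding needs periplasmic disulfides or cofactors. I'll keep my conclusions about function separate.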